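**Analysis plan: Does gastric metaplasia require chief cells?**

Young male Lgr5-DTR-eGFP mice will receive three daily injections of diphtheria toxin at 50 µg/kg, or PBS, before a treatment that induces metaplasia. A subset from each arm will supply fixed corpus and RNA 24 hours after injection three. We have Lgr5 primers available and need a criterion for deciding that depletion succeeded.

**Primary criterion.** Success will be judged by the disappearance of cells staining for gastric intrinsic factor (GIF). A fall in Lgr5 will not be required. At this time point, chief cells can be lost while qPCR is unchanged and in situ signal remains, so a transcript cutoff could disqualify a properly ablated cohort.

**Scoring.** An observer unaware of treatment will count GIF+ cells in vertically oriented glands from matched greater curvature strips. We will divide each mouse's cells per gland by the control average and subtract the result from one. H&E will verify that the cells themselves have gone.

**Role of RNA.** Because findings on Lgr5 vary among laboratories, we will set qPCR beside GIF and H&E for no fewer than three toxin and three PBS stomachs. It will count as corroboration only if it falls along with the cells.

**Decision.** Persisting chief cells will prompt a review of genotyping, toxin stock and the injection and harvest schedule. Once their loss is confirmed, we will compare metaplasia between arms and describe the intervention as chief cell depletion, without claiming that every Lgr5+ cell was eliminated.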